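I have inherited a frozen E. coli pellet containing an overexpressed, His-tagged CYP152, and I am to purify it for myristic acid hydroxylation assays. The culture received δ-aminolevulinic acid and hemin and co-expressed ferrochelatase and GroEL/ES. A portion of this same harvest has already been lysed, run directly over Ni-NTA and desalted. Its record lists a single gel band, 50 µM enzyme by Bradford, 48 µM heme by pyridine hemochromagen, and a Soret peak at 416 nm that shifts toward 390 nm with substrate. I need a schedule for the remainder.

The schedule depends on whether this enzyme leaves the cells with its heme in place. Heavily expressed CYP152s can be about half apoprotein despite all those supplements. When that happens, it pays to give the clarified lysate 16 hours with hemin before any chromatography.

Here, 48 divided by 50 gives an occupancy of 96%. That sample came from the same harvest and had no hemin added after lysis, and its substrate response supports the heme being in the active site. There is almost no empty enzyme to fill, so I will purify directly.

1. I will thaw the cells and lyse them cold in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, then spin out the debris.
2. I will bring the supernatant to 0.1% (v/v) polyethylenimine and spin again to remove nucleic acids.
3. The cleared liquid will go straight onto equilibrated Ni-NTA. I will save the flow-through until I know that the resin has captured the enzyme.
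4. I will wash with 50 mM imidazole and collect the red fractions at 250 mM.
5. I will desalt the pool into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. This comes before spectroscopy because imidazole can bind the heme iron and alter the spectrum.
6. For the batch record, I will run a gel, repeat the protein and heme assays, and take spectra with and without myristic acid. I will also measure turnover per heme before dividing the stock into aliquots.

If I chill the buffers beforehand, lysis and both columns should fit into one working day. I will book the centrifuge for the morning and the spectrophotometer for late afternoon.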